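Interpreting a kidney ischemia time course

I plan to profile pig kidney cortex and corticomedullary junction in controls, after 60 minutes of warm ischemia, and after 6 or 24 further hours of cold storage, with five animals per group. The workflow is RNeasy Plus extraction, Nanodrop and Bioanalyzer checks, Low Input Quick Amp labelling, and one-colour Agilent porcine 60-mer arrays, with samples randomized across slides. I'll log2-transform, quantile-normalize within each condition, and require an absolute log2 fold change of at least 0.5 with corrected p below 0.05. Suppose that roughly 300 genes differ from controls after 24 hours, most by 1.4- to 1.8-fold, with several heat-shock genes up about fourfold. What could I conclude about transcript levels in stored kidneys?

With most changes near your cutoff, it is fair to ask whether the platform could create them. Amplification and probe biases are largely sequence-specific, so they mostly cancel when you compare the same probe across groups. Slide effects are randomized, and degradation severe enough to distort labelling should show on the Bioanalyzer. Arrays also tend to compress fold changes, so these effects are unlikely to manufacture your pattern.

Normalizing within each condition deserves a closer look, because it preserves any chance difference in average brightness between groups while tightening the replicates. If arrays vary by roughly 0.2 log2 units, means of five would differ by around 0.1 to 0.15. That could move borderline genes across your threshold and change the count appreciably, but it falls short of 0.5 to 0.85, and far short of the 2 units for heat-shock genes. A global offset large enough to explain your changes alone would flag thousands of genes in one direction. Normalizing all arrays together is an easy way to firm up the list.

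Timing also limits attribution, since the 24-hour kidneys have undergone both warm ischemia and cold storage. Transcription is very slow in the cold, so the heat-shock rise may well have begun during the warm hour and persisted. Your warm-only and 6-hour groups let you check that directly.

You could reasonably conclude that stored kidneys show real, mostly modest differences from controls in the relative abundance of a few hundred transcripts, with a strong rise in several heat-shock transcripts, while most measured genes show no change meeting your criteria. Treat the exact count and genes near 1.4-fold as less secure, and use the comparison with warm ischemia alone before attributing any change specifically to cold storage.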